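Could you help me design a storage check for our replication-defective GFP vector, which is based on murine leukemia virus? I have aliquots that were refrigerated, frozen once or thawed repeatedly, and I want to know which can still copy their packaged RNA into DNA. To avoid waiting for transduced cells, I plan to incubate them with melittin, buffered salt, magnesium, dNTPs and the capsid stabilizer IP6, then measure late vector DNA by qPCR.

Put millimolar ribonucleotide in that reaction first. With only dNTPs and IP6, even well-stored vector may make too little late DNA for you to distinguish it from damaged vector. Use neutralized ATP or CTP at 6.7 mM final. Don't substitute GTP, UTP or more IP6, which preserve cores but leave synthesis weak.

For the other final concentrations, use 25 mM Tris (pH 7.4), 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6 and 6.25 µg/mL melittin, with dATP, dCTP, dGTP and dTTP at 52, 60, 46 and 80 µM.

Remove carried-over plasmid with DNase and inactivate it. Give each aliquot 10 hours at 37 °C, using 8 µL in a 20 µL reaction, then column-purify and measure early, intermediate and late DNA.

This recipe rests on a single buffer system, so try it on your best aliquot first. Leaving out the ribonucleotide or adding AZT triphosphate should cut the signal substantially. Check the storage ranking against transduction before you rely on it.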